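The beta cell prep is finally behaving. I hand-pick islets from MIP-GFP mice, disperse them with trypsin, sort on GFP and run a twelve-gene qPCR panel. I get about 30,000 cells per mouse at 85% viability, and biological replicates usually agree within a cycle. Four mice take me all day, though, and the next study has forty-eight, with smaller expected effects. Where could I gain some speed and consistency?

The biggest time saving is probably in the hand-picking. Put the washed digest through a Histopaque 1077 gradient, about 900 g for 20 minutes with the brake off, or catch the islets on a 70 µm strainer, then do only a quick clean-up pick. The GFP sort will remove the remaining exocrine cells. Compare this with your current method on a few spare mice, then fix the protocol before the study starts.

Work in parallel where you can. Keep inflated pancreases on ice for up to about an hour and digest them in sets, ideally with one person perfusing and another processing. Six to eight mice a day is then realistic. Keep dispersion timed and identical, and filter into buffer with BSA and a viability dye. Sort a fixed number, say 5,000 to 10,000 cells, straight into lysis buffer, with a second tube as backup, and freeze at −80. Check that the sorted volume doesn't overdilute the buffer.

For consistency, the most useful step is to balance every day across experimental groups, randomize the order and include day in the analysis. Reserve one collagenase lot for the whole study, and hold the time of day and feeding state constant. Use the same gates throughout, checked with beads, because MIP-GFP labels only some beta cells and its brightness varies.

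Leave extraction and reverse transcription until the end, and do them in a few balanced batches. On 384-well plates, all forty-eight samples fit in triplicate for two genes with room for controls, so the panel takes six plates and no gene is split between runs. Normalize to two or three stable reference genes. Adding Gcg, Sst and an acinar gene such as Cpa1 to the pilot will show whether the faster prep costs purity.

Finally, run a power calculation on your existing ΔCt values. With a standard deviation of half a cycle, two groups of twenty-four can detect about a 1.3-fold change, while groups of twelve need about 1.5-fold.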